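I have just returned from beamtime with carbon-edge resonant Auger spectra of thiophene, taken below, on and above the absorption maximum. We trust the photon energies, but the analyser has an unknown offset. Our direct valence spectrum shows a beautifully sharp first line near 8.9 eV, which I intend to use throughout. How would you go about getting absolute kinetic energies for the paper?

Using that line throughout without checking could leave your kinetic energies one to a few tenths of an eV too high, by a different amount in each spectrum. Motion in the core-excited molecule can shift intensity into higher vibrational levels until one of them passes for the origin. Even excellent resolution may not settle which is which.

Let the sharp line calibrate your direct spectrum, and let stability of shape decide the resonant reference. Bring the spectra to a common resolution, then scale and slide each isolated one-hole band over its direct equivalent. Pick whichever stays most alike at every photon energy while retaining a clear peak. A broad, steady band serves better than a sharp one whose origin gets lost.

Read that peak's direct binding energy as BE_ref, locate it at KE_ref in each resonant spectrum, and add (hν − BE_ref) − KE_ref to the entire axis.

This approach has had little testing, so confirm afterwards that the first band has no signal below its adiabatic binding energy beyond broadening and hot bands. Should every band deform, take the offset from a calibrant gas or off-resonance spectra with identical analyser settings.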